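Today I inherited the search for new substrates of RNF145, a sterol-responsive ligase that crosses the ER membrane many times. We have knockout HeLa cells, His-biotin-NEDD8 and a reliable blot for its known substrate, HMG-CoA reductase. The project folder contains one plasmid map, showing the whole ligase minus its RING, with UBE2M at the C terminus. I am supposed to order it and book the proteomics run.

That map looks faithful to the biology, but I shouldn't stake the screen on it. A NEDDylator that keeps a multipass membrane region can be expressed and still transfer almost nothing. My instinct says that a membrane substrate needs an anchored fusion, yet AMFR's small cytosolic CUE region can suffice to label one. I shouldn't discard pieces just because they don't look like substrate receptors.

I'll order three RING-free fusions: the smallest plausible binding segment of the cytosolic tail, the whole tail after the RING, and the design in the folder. Each goes into the knockout with tagged NEDD8, alongside unfused RNF145. After confirming expression, I'll ask whether total NEDD8 conjugates rise and whether the reductase becomes modified. Only constructs that do both earn instrument time, and I'll take two if two pass.

I can't predict the winner, since the precedent is a single ligase and a soluble tail could miss contacts inside the bilayer. The blots will decide, and any new hits will need confirming with intact RNF145.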